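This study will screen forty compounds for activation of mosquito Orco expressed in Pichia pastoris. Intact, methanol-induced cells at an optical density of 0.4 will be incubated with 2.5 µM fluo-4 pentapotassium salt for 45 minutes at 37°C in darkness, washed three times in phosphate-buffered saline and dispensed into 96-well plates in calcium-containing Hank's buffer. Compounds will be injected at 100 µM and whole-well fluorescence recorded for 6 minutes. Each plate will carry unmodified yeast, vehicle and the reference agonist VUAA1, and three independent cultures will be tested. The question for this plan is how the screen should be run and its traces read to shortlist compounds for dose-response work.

If I imagine this screen ending with forty apparent negatives, with quiet vehicle wells and quiet unmodified yeast, the step I'd trace it to is loading. Those controls look the same whether or not the cells contain dye.

Fluo-4 pentapotassium salt is the highly charged, membrane-impermeant form of the indicator. It normally has to be injected or introduced by permeabilization. The form that crosses intact membranes is the acetoxymethyl ester, fluo-4-AM, which esterases then trap inside. Here the salt will stay outside the yeast, and three washes will remove it.

Could enough get in anyway? Fluid-phase endocytosis at 2.5 µM would capture very little and deliver it to endosomes and the vacuole, where it wouldn't report cytosolic influx. Damaged cells might admit some, but would lose it during washing. Any residual outside dye would be essentially saturated by the calcium in Hank's buffer. A usable signal needs substantial cytosolic dye in many cells, so I expect outright failure. VUAA1 should expose this by staying flat too, although that could easily be misread as poor Orco expression. Any apparent hits would probably reflect compound fluorescence, precipitation or injection artifacts.

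I would not run the screen as written, because its traces can't support a shortlist. I'd substitute fluo-4-AM, try a little Pluronic F-127, allow time for de-esterification and confirm cytosolic staining by microscopy. Before using the library, I'd require an ionophore response in both strains and a clear VUAA1 response only in the Orco cells, titrating VUAA1 above 100 µM if necessary. If the ester loads poorly, I'd express a calcium reporter such as GCaMP. Once that works, I'd calculate the change over baseline fluorescence, subtract vehicle and normalize to VUAA1. I'd shortlist compounds exceeding vehicle by roughly three standard deviations across the three cultures, with no comparable response in unmodified yeast or dye-free wells.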